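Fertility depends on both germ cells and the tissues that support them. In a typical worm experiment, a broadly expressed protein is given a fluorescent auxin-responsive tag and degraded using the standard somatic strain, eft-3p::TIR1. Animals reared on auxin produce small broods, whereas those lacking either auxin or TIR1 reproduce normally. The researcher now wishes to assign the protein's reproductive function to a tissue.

Begin by measuring the protein in treated germ cells, because this strain can deplete it there as well, which brood controls cannot detect. Laboratories disagree on how much this happens, making your own measurement essential. Subtract the signal of untagged animals, then divide by the similarly corrected signal of tagged animals without TIR1. Repeat the imaging and brood counts with germline-only sun-1p and with intestinal ges-1p or sheath lim-7p drivers. Small broods with sun-1p indicate a germline role. A somatic assignment requires small broods after somatic depletion with germline protein demonstrably intact.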